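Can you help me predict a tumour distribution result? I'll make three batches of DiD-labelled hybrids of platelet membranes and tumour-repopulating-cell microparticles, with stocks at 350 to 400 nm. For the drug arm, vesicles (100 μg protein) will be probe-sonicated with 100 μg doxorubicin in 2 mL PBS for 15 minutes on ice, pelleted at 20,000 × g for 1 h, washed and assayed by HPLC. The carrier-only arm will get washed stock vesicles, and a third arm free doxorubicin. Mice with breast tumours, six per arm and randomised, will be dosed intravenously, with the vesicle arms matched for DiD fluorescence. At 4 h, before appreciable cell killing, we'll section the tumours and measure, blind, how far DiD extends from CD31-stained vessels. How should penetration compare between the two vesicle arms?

I'll follow the DiD, since that is what gets measured. It starts in the same 350 to 400 nm vesicles for both arms, and at four hours doxorubicin should not have opened up the tumour by killing cells. That would suggest equal penetration, provided the injected particles are still alike.

However, only the drug arm gets 15 minutes of probe sonication. That is a standard way to break large membrane vesicles into smaller ones, and ice limits heating without preventing cavitation. Depending on power, my rough expectation is resealed vesicles of 100 to 200 nm, still carrying DiD.

Could the spin restore the match? An hour at 20,000 × g leaves many of the smallest fragments in the supernatant and enriches larger survivors and any aggregates. That narrows the gap, but it cannot rebuild the original population. Matching fluorescence then hides the loss by equalising dye while leaving size and particle number different.

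In the tumour, particles near 400 nm mostly stay beside the vessels they leave, because the matrix strongly hinders them. Roughly halving their diameter is enough to matter for both escape and onward movement. DiD could also transfer to lipoproteins or host cells, but that should largely be a shared background over four hours, and I would not expect it to erase the size effect.

I therefore expect DiD to extend farther from CD31 vessels in the drug-loaded arm, because loading made the vesicles smaller, although much of the signal will remain perivascular in both. The size of the difference needs measuring, and it would not show that doxorubicin improves penetration. I would put the carrier-only vesicles through identical sonication, pelleting and washing without drug, then check size and DiD recovery in every final preparation. With those matched, I expect similar penetration. The free-drug arm supplies only the DiD background.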